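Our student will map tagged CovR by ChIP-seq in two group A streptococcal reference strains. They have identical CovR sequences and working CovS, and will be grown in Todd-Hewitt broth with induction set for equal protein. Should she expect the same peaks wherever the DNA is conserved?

She will have controlled the protein's identity and supply, but not what happens to it after translation. When a modification steers binding, two cells can send the same protein to different places.

CovR can be about five times more phosphorylated in one strain than another under identical conditions. She may therefore see weaker promoter peaks but more peaks overall in the less phosphorylated strain, and mistake absences from either list for strain-specific targets. Not every lab finds this, so have her test it.

Equal protein isn't sufficient grounds for comparing the lists. She should run replicates of each strain at low and high induction, for example 50 and 200 ng/ml anhydrotetracycline, and measure phosphorylation at both with Phos-tag gels of cold, unboiled extracts. Sites passing a common threshold in each strain at either dose are shared. With the gel results beside her, she should compare enrichment one site at a time, promoters apart from the others, and avoid reading activity into the totals.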